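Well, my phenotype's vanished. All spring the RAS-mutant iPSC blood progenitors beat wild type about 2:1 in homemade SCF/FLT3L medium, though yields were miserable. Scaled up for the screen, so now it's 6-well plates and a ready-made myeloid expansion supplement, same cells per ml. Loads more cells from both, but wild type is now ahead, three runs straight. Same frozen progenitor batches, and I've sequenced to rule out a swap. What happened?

The supplement is my best bet, so check it for IL-3. RAS mutants can win in SCF/FLT3L yet lose with IL-3, perhaps through overstimulation. This varies between labs, so test it in your lines. GM-CSF may also rescue wild type. Plate format comes second, through medium depth and local cell density.

1. Cross both media with both plate formats, using one thaw and matched medium depth. See which change the reversal follows.
2. Alongside, try SCF/FLT3L plus 10 ng/ml IL-3, and the supplement at 1, 0.1 and 0.01 times normal strength over SCF/FLT3L.
3. Take absolute counts, EdU and viability to separate wild type speeding up from mutants stalling.

Screen at the richest dose that preserves the advantage, or in the old plates if format matters. Otherwise, expand briefly in supplement, wash twice and assay in SCF/FLT3L, checking first that the 2:1 returns. If poor viability makes that too noisy, screen in supplement, normalising each genotype to its own vehicle, and confirm hits in SCF/FLT3L.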